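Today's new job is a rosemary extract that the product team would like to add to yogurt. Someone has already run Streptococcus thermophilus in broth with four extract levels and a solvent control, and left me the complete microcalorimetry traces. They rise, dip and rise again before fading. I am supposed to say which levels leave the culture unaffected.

Matching initial rates would not convince me. The extract could hit only the second rise, or change maximal rate and affinity so that they offset each other. So I'll graph heat flow P against total heat released so far, H, and split the phases without resetting H. To each I'll fit P = r0·H·(H0 − H)/(H0 − H + Hf), with H0 the heat at exhaustion. I'll call a level unaffected only if maximal rate r0 and half-saturation constant Hf, my inverse measure of apparent affinity, match the control in both phases.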